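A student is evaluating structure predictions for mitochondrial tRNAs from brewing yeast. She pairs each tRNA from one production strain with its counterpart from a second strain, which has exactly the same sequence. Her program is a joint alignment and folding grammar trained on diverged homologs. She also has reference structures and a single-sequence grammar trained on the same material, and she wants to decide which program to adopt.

1. What must she measure first?

She needs each program's positive predictive value (correct/predicted pairs) alongside sensitivity (correct/reference pairs). Sensitivity alone could suggest a tie.

2. What should she expect, and why?

Sensitivity should hold while the pairwise predictive value falls, possibly by nearly ten points. The model seemingly treats conservation as pairing evidence, even in loops. That estimate has narrow support, so her own scores should decide.

3. Which program should she adopt?

She should prefer single-sequence folding until she has partners of roughly 55–80% identity.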